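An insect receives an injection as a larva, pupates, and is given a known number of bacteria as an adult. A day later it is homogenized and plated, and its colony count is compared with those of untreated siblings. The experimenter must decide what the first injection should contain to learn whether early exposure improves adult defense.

The final count equals the challenge dose plus growth minus killing. Larval treatment increases killing only if its influence survives metamorphosis. Dead bacteria can be degraded, whereas live bacteria and plastic beads can remain. In mosquitoes, accordingly, expect almost nothing from heat-killed E. coli, and loads cut by half or more with live cells or beads.

So inject live E. coli, with bead, heat-killed, sterile-medium and untreated comparisons. Exclude carryover by using an antibiotic-sensitive larval strain, a resistant challenge strain and selective plates. Evidence for persistence is limited, so check whether your beads protect where dead cells fail.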